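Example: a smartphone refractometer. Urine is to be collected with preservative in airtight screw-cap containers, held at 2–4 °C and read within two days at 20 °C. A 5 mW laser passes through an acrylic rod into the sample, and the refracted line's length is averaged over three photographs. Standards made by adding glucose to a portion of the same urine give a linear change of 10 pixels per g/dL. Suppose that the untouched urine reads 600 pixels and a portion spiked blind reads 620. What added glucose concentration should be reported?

The line's length responds to refractive index, so I'm really measuring all the dissolved material, with no selectivity for glucose. Urea, salts, preservative and any glucose already present all contribute. But they are also in the untouched portion, and the standards use the same urine, so that background cancels. With nothing added, I'd expect about 600 pixels again. The question is whether anything else could separate the two portions by 20 pixels.

Could ageing do it? Urea can hydrolyse, and creatinine and protein can degrade. Yet a rise of 2 g/dL in glucose changes the index by roughly 0.003, which is comparable to the entire contribution of urea in typical urine. Storage would have to cause a wholesale change in composition to imitate that. Two days at 2–4 °C with preservative should allow very little breakdown, and the products would mostly stay dissolved and continue to refract. Both portions also age together. The same conditions suppress microbial consumption of glucose, and the airtight caps prevent concentration by evaporation, so I can dismiss storage as an explanation.

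I also wonder about temperature, since colder liquid has a higher index. Near room temperature the change is roughly 0.0001 per degree, equivalent to about 0.07 g/dL or less than one pixel. A portion read straight from the fridge would give a noticeable error, but these are read at 20 °C, and a degree of mismatch would barely move the result.

That leaves the spike as the explanation for the shift. The difference is 620 minus 600, or 20 pixels, and dividing by 10 pixels per g/dL gives 2. I'd report 2.0 g/dL of added glucose, about 110 mmol/L, over whatever the urine originally contained.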